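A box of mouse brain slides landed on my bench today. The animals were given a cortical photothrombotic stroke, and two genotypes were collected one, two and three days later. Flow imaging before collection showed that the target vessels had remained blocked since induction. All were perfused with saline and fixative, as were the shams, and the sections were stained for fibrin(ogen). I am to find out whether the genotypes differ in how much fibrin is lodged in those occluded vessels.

A fibrin time course in flushed brains makes me pause. Perfusion misleads when the aim is to find the very start of coagulation, because young coagula can be mobile or loosely held and may leave with the blood. That question would call for live imaging or unperfused tissue.

Here, though, the vessels had been blocked for at least a day, and lodged fibrin is exactly what I have been asked to measure. Established thrombi stay put during a flush. Perfusion also helps by clearing plasma fibrinogen from the open vessels nearby. These slides suit the question, and I need no extra animals.

I will have the slides coded, choose matched levels through each lesion and photograph them with constant settings. After setting one threshold from the shams, I will measure positive area within the occluded vessels and average the sections to obtain a single value per mouse. Then I will fit genotype, day and their interaction, and report the differences in established fibrin burden with confidence intervals.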